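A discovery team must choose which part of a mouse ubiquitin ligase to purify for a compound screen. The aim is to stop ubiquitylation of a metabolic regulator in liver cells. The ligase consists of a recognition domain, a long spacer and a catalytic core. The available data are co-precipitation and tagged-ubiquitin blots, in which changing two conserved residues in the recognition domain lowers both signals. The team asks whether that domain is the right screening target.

The choice depends on whether the enzyme can manage without the domain. As a bookkeeping model, write the modification signal as

S = B + E × D × L × F.

B is background, estimated from empty vector and inactive ligase. E is expression, scaled to signal units. D, L and F represent the domain's contribution, the spacer's contribution and the functional integrity of the remaining protein. Each equals 1 in wild type.

At matched expression, relative activity is therefore

R = (S − B)/(S_wild type − B) = D × L × F.

Substitutions give R = D × F, because a damaged domain may obstruct its neighbors. A low R thus cannot establish a low D. The bare core adds another unknown, L.

Deleting precisely the folded domain while retaining the spacer preserves L and removes the potential obstruction. Make that construct first, and measure binding separately. If R stays near 1, the domain is dispensable here and the mutant does not justify the screen. If R falls, the cut might have lowered F, so check other boundaries and self-ubiquitylation. Evidence for such interference is sparse and qualitative, so compare mutant and deletion directly, and confirm at endogenous expression before committing.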